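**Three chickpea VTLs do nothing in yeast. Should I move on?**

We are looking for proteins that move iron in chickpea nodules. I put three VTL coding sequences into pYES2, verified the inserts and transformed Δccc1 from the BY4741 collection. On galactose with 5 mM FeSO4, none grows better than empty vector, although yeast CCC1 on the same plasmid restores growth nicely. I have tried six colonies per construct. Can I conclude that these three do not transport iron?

**Best answer:** Growth on high iron reflects the host's genetic background as well as the protein you express. A VTL can partly rescue Δccc1 in DY150, a W303 derivative, and look inactive in BY4741. Your six colonies all share that background, and rescue by Ccc1 does not show that a weaker transporter would be detected. Change the host before you spend time on anything else.

1. Get DY150 Δccc1 and its wild-type parent, from another laboratory if necessary. Deleting CCC1 in a different W303 strain is a fallback that you would have to validate.
2. Transform the mutant separately with each chickpea plasmid, empty pYES2 and Arabidopsis VIT1. Add a VTL known to complement if you can get one. Give the parent empty pYES2.
3. Spot fivefold serial dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4.
4. Check that everything grows without the supplement, and that iron holds back the empty-vector mutant while the positive controls grow. Titrate the iron if the gap is small.
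5. Judge each candidate against the empty-vector mutant, since a real rescue may be well below wild type.

If a candidate now rescues, you have support for iron export from the cytosol, although its destination, the protein's metal specificity and its location in nodules remain open. If it fails again, try less iron and check that the protein accumulates and where it goes. Even that failure would not rule out transport in chickpea.

Until then, say only that the genes did not complement in BY4741, and that this is inconclusive because VTL rescue can vary with background. The cause of the difference is unknown and the evidence for it is slim, so DY150 may not change your result. Spotting your existing transformants alongside the new ones will tell you.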